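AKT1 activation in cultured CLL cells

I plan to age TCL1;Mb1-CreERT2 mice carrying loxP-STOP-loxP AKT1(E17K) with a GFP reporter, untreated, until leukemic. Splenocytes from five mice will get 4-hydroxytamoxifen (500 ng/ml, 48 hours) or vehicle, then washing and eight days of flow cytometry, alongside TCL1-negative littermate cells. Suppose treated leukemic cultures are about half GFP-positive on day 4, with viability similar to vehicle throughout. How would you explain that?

Your GFP signal reports that a cell has lost the STOP cassette and accumulated reporter. It does not tell you when that happened or how active AKT1 is.

One possibility is that CreERT2 leaked while the mice aged. Excision is permanent, so an early recombined clone could expand. However, explaining half the culture would take extensive leak or strong clonal selection across five mice, whereas tamoxifen-independent recombination with this driver is generally low. Your vehicle cultures also settle it directly: inherited recombination would make them about equally green, while real induction leaves them near background.

Dying CLL cells can also become autofluorescent, but vehicle cultures with similar viability should share that background. It is unlikely to mimic a distinct GFP population among live CD19-positive, CD5-positive cells.

The likeliest explanation is ordinary, incomplete induction. A 48-hour pulse recombines only some of these largely resting cells, reporter takes time to accumulate, and any non-B splenocytes in the denominator lower the percentage further. Similar viability suggests that neither the treatment nor AKT1(E17K) has a large net survival effect under these conditions, although the unrecombined half would dilute a modest one. Confirm that vehicle cells are mostly GFP-negative, then follow the GFP-positive fraction and absolute live counts through day 8, alongside the TCL1-negative cells. A plateau would support tolerance, while continued enrichment or loss after reporter expression has settled would suggest selection. Phospho-AKT staining in GFP-positive versus GFP-negative cells would confirm that the pathway is activated.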